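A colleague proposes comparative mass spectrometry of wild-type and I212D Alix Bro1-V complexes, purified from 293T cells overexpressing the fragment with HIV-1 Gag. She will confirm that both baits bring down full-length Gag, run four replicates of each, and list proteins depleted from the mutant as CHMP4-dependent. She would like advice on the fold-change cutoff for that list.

Bro1-V grips Gag at both nucleocapsid and p6, so recovering Gag does not prove both grips intact. By eye, without quantification, I212D loses p6-deleted Gag, while informal observation suggests it keeps full-length Gag. Depleted proteins might therefore depend on the nucleocapsid contact, and no cutoff would separate them.

She should first test both actual baits against full-length Gag and Gag missing each region in turn, with matched inputs. Wild type must recover every version. If the mutant drops one, she should call her hits I212D-sensitive and not assign them to CHMP4 alone.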